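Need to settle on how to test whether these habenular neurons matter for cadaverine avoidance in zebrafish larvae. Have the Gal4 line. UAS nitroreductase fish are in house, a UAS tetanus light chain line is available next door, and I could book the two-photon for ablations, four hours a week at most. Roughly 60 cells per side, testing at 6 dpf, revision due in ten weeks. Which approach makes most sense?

I'd use tetanus light chain and set up the cross this week. It gives you whole clutches to test without drug treatment, leaving time for three or four replicates. Ablating 120 cells per fish in four hours a week would leave you short of animals.

Sort for expression at 3 to 4 dpf, then test blind at 6 dpf against Gal4-only and UAS-only siblings. Plan on roughly 30 to 40 larvae per group across at least three clutches. Measure baseline swimming and an unrelated response, such as acoustic startle, to exclude general impairment. UAS lines often become mosaic, so ask next door for their best carriers and check habenular coverage in the first clutch.

Cross the nitroreductase fish now too. They become the better choice if toxin expression is patchy or reviewers worry about silencing throughout development. For the original enzyme, start with 10 mM metronidazole in 0.2% DMSO for 24 hours from 4 dpf, in the dark, then allow overnight recovery. Include treated nonexpressing siblings and confirm cell loss by imaging.

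Save the two-photon for the case where your Gal4 also labels cells outside the habenula, especially in the olfactory pathway, since both genetic methods would hit those. Then ablate 10 to 15 larvae at 4 to 5 dpf, with matched shams, starting by week four.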